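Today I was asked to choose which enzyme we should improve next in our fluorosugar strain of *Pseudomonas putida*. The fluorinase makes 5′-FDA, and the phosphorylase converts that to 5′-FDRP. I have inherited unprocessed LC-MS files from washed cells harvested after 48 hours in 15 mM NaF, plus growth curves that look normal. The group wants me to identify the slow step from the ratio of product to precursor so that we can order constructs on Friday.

That ratio is only useful if I have counted both compounds fully, and these files cover only cells. I would have guessed that the charged product stays inside, but with this host and treatment I should expect it mostly in the medium. The uncharged precursor can remain with the cells. I could therefore blame a perfectly good phosphorylase.

The growth curves do not reassure me, because a culture can keep growing while fluoride makes some of its cells permeable.

So I need supernatants before we order anything. If none were frozen, I will regrow the strain and measure both compounds in medium, wash, and pellet, calibrating below 1 µM. I will spike pellets before extraction, calculate each amount as concentration times volume over recovery, and sum the fractions for equal culture volumes. Only those totals, per dry weight, should inform our choice.

I will also check density-normalized propidium iodide staining at 24 hours, with equimolar NaCl, no-salt, and nonproducer controls. The split is too poorly established to rescue the old files with a correction factor. Nor will I propose transporter engineering yet, since leakage and export remain undistinguished.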